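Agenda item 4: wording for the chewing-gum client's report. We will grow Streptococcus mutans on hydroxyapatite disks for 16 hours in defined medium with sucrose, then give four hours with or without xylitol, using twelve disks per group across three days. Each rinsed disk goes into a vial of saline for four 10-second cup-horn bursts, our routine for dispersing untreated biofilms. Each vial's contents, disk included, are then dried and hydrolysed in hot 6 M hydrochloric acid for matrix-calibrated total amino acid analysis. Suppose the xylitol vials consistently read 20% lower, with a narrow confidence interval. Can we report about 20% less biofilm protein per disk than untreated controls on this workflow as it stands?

Our first worry might be the sonication, since it was established on untreated biofilms and xylitol could change how readily the matrix lets go of the disk. That would matter if we sampled the suspension or counted colonies. Here, though, we dry and hydrolyse everything in the vial, disk included. Protein that stays attached is measured along with protein that comes off, and ruptured cells still contribute their amino acids. A cup horn never touches the sample, so nothing leaves on a probe either.

Next we should consider the chemistry. Dissolved hydroxyapatite adds plenty of calcium and phosphate, but both groups have the same disks and the calibration accounts for the matrix. Hot acid destroys tryptophan and partly degrades a few other residues, and carbohydrate can add to those losses. These are ordinary limits of the method, and are unlikely to differ enough between groups to manufacture a 20% gap.

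We also need the amino acids to represent biofilm protein reasonably well. Defined medium avoids a background of broth proteins, and rinsing removes most free amino acids. Cell wall peptides and intracellular pools contribute something, but naming the assay makes that convention clear. If treated biofilm sheds more during the rinse, there really is less left on the rinsed disk, which is our endpoint. Twelve disks per group over three days, with a consistent difference, make one odd batch an unconvincing explanation, and our wording claims nothing about killing or mechanism.

We can report this with good confidence on the workflow as it stands: "After four hours with xylitol, rinsed disks carried about 20% less S. mutans biofilm protein per disk than untreated controls, measured by total amino acid analysis."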